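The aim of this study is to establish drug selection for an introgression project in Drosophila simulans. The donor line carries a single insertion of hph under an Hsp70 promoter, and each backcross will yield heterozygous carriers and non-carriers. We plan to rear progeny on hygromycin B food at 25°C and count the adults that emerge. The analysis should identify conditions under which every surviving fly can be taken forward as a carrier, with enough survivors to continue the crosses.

Heat treatment will be tested alongside dose. In homozygous D. melanogaster with the Hsp70-CP6 cassette at VK00033, hph requires heat shock during development, whereas G418, puromycin and blasticidin selection work on basal expression. An unheated dose series alone could therefore lead us to discard a usable line. Our species, insertion and copy number lie outside that established case, so we will determine the requirement directly.

1. We will cross homozygous donors to the recipient strain to produce heterozygotes, the copy number to be selected. Parallel crosses will supply non-carriers of matched background. All vials will receive equal numbers of parents.

2. Each group will be reared on solvent alone and on several hygromycin B doses spanning at least 35 to 65 µg/mL. This range is a starting point from D. melanogaster, in which background can shift effective doses up to about twofold.

3. Half the vials in each condition will stay at 25°C. The rest will enter a 37°C water bath for 30 minutes, 24 hours after setup and then every two days for a week, returning to 25°C each time. They will be submerged only three-quarters to help the parents survive.

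4. Parents will be removed from all vials after that week, and progeny will be reared for two more weeks and counted.

5. Survival will be the adult count on drug divided by the count on solvent for the same genotype and heat treatment. This matching matters because heat can itself kill flies.

6. A dose will pass if it kills all non-carriers without appreciably reducing carrier survival. Passing identifies a working procedure and says nothing about its mechanism.

If any unheated dose passes, we will adopt the lowest one. If only heated doses pass, we will use the lowest of those with heat in every selected generation. If none passes, we will adjust the doses or move to nptII and calibrate G418 in the same way.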